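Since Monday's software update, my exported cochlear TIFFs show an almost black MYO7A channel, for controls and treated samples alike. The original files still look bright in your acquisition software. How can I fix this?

The update most likely changed the export scaling, and your data are fine. For example, 12-bit values saved in a 16-bit TIFF look almost black in many viewers.

Open an exported TIFF in Fiji, select the MYO7A channel and click Auto under Brightness/Contrast. If the cells appear and pixel values match the original, it's only a display issue. For figures, apply the same display range to controls and treated samples and save copies.

If the values differ, export again at the original bit depth, with 8-bit conversion and scaling off, and check that the right channel and all z planes are included.

Meanwhile, you can open the originals directly in Fiji with Bio-Formats. If exports still differ, send support an original, its TIFF and the version number.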